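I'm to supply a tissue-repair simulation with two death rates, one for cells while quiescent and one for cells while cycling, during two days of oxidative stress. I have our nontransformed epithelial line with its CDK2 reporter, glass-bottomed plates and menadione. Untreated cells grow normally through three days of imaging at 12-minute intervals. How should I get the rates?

Phototoxicity is the obvious worry, but normal growth on that schedule answers it.

What bothers me more is that each rate will be an average over a group. If its members behave differently, a strong effect in some gets watered down by the others. Biofilm assays suffer from this: dissolving all the stain in a well lets a heavy ring at the surface obscure growth on the bottom.

My mixed well would be "cycling at dosing". Stress drives many such cells into quiescence, and they then survive better. I'd hand over a cycling death rate that was too low, and the simulation would undervalue resting.

So starting labels won't do. I'll record CDK2 from 20 hours before dosing to 48 hours after, descendants included, and separate already quiescent, converting and persistently cycling lineages. I'll report each share and survival curve, and charge time at risk to the state actually occupied, ignoring reporter drops just before death. As a check, p21 knockouts, which lack spontaneous quiescence, should survive menadione worse than wild type, after allowing for vehicle controls.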